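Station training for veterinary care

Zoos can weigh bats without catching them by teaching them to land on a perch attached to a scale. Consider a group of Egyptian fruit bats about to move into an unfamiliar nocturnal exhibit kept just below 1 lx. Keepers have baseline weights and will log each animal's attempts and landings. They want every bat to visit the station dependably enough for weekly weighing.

Hold the first lessons under work lights. Although exhibit lighting seems the natural choice for a nocturnal animal, newcomers may fail to learn a location at a brightness where experienced bats find it well. Vision reaches farther than sonar and probably supplies their knowledge of the space.

Install the scale permanently and provide about 28 lx. Allow free flight until the bats find the reward, placing sealed but vented food containers elsewhere so that smell alone is no guide. Practice from different starting places, with a three-minute pause after each landing. When an animal achieves 80% success for two days in a row, repeat its training at exhibit brightness until it does so again. Credit arrivals that follow several passes, noting direct arrivals separately.

After cleaning, return the station exactly to its mark. In dim light, an error of 15 cm can make about half of attempts fail.

This procedure rests on sparse flight room evidence, so keepers should confirm from their logs that each bat transfers to exhibit conditions.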